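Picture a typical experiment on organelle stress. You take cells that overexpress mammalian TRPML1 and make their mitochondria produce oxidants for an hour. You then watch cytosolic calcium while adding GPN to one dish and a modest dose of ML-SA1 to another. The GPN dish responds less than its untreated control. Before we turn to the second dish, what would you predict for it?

Most people say a smaller peak, but you should expect a larger one. GPN asks roughly how full the tank is. ML-SA1 also asks how readily the tap opens. Oxidation keeps that tap partly open and makes it easier to open further. Flow depends on opening multiplied by driving force, so easier opening can beat a lower level, even with extra channels, unless the tank is almost empty.

Subtract baseline and divide treated by control for each probe. When GPN falls and ML-SA1 rises, suspect a tonically active channel.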